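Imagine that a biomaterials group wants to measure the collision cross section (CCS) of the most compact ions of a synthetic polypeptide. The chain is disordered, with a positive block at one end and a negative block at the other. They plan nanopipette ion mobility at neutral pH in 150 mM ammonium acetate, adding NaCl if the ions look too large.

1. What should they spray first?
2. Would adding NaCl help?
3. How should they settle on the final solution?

1. They should begin near 20 mM ammonium acetate with no NaCl. Salt weakens attraction between charges, so a chain held compact mainly by that attraction should loosen as salt rises. Ammonium acetate is itself a salt and counts towards ionic strength.

2. It could do the opposite of what they intend. In nanopipette-sprayed acetylated α-synuclein, which is also disordered with oppositely charged ends, NaCl can remove nearly all the compact ions. There the direction reflects expansion in solution and is not set by sodium adducts, with screening as the likely explanation. The synthetic chain has its own charge pattern, so they should treat this as a risk and check it.

3. They should spray one higher-salt sample, such as their original 150 mM, with pH, emitters and gentle settings matched. For both solutions, they should sum intensity-weighted CCS distributions over all charge states and compare the compact fraction and absolute compact signal. If nothing changes, stability and signal decide. Otherwise, they should keep whichever gives more compact ions.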